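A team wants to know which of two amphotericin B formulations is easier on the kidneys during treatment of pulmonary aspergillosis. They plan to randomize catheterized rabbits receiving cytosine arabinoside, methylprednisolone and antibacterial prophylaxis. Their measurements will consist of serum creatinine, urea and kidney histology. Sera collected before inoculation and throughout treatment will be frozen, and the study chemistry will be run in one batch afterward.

**Question 1. When is it risky to leave pre-inoculation sera unread in this model?**

It is risky when serum galactomannan is the measure of response. Some of these rabbits have an index above 3 before inoculation that stays level, making their response impossible to judge. Up to roughly a third can be affected, though that is only an anecdotal estimate. Such experiments call for testing on arrival and after preparation, with results read before inoculation.

**Question 2. Does that concern apply to this team?**

No. Their outcomes are creatinine, urea and kidney histology, and none is derived from the galactomannan assay. A rabbit with an uninterpretable galactomannan trace would still supply all three. Screening out such animals would waste rabbits without improving the kidney comparison.

**Question 3. How should they proceed?**

They should keep their usual welfare monitoring, have the histology scored blind, and compare creatinine and urea between groups with adjustment for starting values. They need no galactomannan screen and should run the frozen sera together as planned.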